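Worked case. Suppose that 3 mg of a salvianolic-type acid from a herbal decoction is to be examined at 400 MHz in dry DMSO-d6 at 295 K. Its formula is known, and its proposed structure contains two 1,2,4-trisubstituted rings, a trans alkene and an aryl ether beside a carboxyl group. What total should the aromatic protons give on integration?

The question equates the number present with the number measurable. An integral, however, captures only what stands out from the baseline, so very wide lines drop out and the total errs downwards.

The structure predicts six aromatic protons, but the spectrum may show fewer. In such acids, a ring proton beside the ether can fade from view, as can an oxymethine proton, possibly through intermediate-rate exchange. A total of five would wrongly suggest a tetrasubstituted ring.

The answer is therefore six at most, and the observed count sets only a minimum for the molecule. Add a few microlitres of D2O to the tube and recount, including newly visible peaks. If signals required by the formula are still absent, record HSQC and HMBC warm, beginning at 328 K, before assigning either ring's substitution.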